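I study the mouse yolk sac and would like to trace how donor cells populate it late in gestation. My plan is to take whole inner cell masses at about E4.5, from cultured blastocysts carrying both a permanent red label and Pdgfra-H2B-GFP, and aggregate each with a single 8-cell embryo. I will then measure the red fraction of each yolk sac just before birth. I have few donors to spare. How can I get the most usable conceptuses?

Control which side of each donor touches the host. Use the green signal to locate the primitive endoderm, turn that layer onto the blastomeres, and stick the pair together with the epiblast outermost. Your red label marks both sides, so it cannot guide you. If the endoderm starts out facing the medium, it stays there and leaves a gap in the trophectoderm that the donor cannot fill. These embryos may look like blastocysts and implant, but they fail before term, so unguided pairing would probably waste many of your scarce donors.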